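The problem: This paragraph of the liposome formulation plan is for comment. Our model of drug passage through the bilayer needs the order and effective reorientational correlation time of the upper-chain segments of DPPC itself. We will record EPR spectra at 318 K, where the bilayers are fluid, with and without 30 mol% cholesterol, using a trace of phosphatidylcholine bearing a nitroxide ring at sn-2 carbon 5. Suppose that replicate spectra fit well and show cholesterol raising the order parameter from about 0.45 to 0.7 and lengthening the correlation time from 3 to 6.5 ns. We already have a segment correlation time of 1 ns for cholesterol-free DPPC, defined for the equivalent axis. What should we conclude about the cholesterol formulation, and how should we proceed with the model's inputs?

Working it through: The straightforward use of these results would be to adopt an order parameter of 0.7 and scale the native correlation time by 6.5/3, giving about 2.2 ns. That scaling assumes cholesterol slows the labelled segment and an ordinary DPPC segment by the same factor, which has not been measured.

Bulk perturbation by the label is unlikely at trace concentration, and a phase artefact is unlikely in bilayers that are fluid at 318 K. A mismatch of axes is excluded by the stated definition. Good replicate fits support the description of the nitroxide's motion, but dilution cannot remove a local effect, because every reporting molecule carries the ring.

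The probe is already three times slower than the native segment without cholesterol, so its motion probably has a different limiting step. A bulky ring at carbon 5 lies alongside the rigid sterol body and needs neighbours to move aside before it can turn. A methylene group can reorient through small torsional changes within much less space. Cholesterol could therefore hinder the ring strongly while narrowing the native segment's angular range with little change in its rate, although results on this differ between laboratories. Indeed, at a fixed rotational diffusion coefficient, tighter confinement can shorten an effective correlation time, because there is less space to explore.

The opposing account is that both experience a common rise in local friction, leaving the threefold offset to cancel in the ratio. That is possible, but it requires two differently limited motions to respond alike, and appears the weaker account. The ordering result is safer, since cholesterol's ordering of fluid DPPC chains is established knowledge independent of this probe.

The formulation can thus be described with confidence as more ordered, with 0.7 an approximate value, while twofold slowing is demonstrated only for the label. Neither 6.5 nor 2.2 ns should be entered as a measured DPPC property. The model should provisionally retain 1 ns, marked as unmeasured with cholesterol, and take its final inputs from deuterium NMR splittings and relaxation on DPPC deuterated at carbon 5, at both compositions and 318 K.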